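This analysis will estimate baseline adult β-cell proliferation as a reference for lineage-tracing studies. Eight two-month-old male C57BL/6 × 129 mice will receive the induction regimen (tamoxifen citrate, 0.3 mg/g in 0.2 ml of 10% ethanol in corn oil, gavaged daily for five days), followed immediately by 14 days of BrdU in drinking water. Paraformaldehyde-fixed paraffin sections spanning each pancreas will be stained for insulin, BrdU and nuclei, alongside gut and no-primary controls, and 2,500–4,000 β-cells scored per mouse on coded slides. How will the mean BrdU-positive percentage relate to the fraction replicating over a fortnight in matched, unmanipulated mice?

I need these mice to behave like untreated ones during labelling, yet each receives roughly 7.5 mg of tamoxifen citrate daily for five days, with no washout. Tamoxifen and its active metabolites will persist well into the BrdU period. β-cells respond to estrogen signalling, which can support their replication, and this much tamoxifen can also reduce feeding and weight. Both effects point towards less division. Because adult replication is already low, losing just a few percentage points would be a large proportional error, and that seems likely at this dose. Gut and no-primary controls only validate the staining.

I also wonder about counting, since each division leaves two labelled daughters. At low replication rates, the labelled percentage approaches twice the percentage of starting cells that divided. That applies to untreated mice too, so I would compare labelling indices directly.

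I expect the mean to underestimate the BrdU labelling of matched mice without tamoxifen, probably substantially, although this design cannot give the size. It describes proliferation after induction. For a baseline, I'd add BrdU-only and vehicle-gavaged littermates, and for lineage tracing I'd test a lower dose with several weeks of washout against those groups.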